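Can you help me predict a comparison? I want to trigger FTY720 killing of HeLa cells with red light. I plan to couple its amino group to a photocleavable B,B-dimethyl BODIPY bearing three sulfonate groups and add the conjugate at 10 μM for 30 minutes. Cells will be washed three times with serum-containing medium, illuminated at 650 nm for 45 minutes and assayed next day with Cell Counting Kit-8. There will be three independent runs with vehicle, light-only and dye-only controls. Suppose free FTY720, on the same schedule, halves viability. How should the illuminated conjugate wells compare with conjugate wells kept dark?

The conjugate has to remain with the cells until the light arrives. Three sulfonates stay negatively charged at physiological pH and should largely prevent membrane crossing. FTY720's octyl chain may give some surface binding, but three washes with albumin-containing medium should strip most of that, and 30 minutes of endocytosis will capture little. Free FTY720 enters cells and is retained, so its effect doesn't predict the conjugate's.

Illumination will therefore find very little drug to release. To get killing, illuminate before washing and allow time for uptake, or use a permeant cage. As planned, I expect illuminated and dark wells to look about the same, both near their control viability.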